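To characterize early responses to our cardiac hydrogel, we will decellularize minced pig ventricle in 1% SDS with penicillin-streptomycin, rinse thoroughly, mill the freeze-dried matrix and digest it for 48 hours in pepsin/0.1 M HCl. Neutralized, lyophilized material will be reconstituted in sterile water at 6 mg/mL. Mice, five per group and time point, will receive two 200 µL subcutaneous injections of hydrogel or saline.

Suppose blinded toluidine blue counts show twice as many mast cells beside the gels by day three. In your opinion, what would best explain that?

Saline disperses within hours, whereas each hydrogel injection leaves about 1.2 mg of porcine matrix in place. That deposit presents collagen and matrix fragments, adsorbs host proteins and prompts complement activation and chemokine release, all of which can favour mast cell accumulation within days.

Could endotoxin be responsible instead? Antibiotics do not remove it, but it would have to be present at an inflammatory dose. Ventricular muscle starts with few bacteria, antibiotics and SDS restrict their growth, and detergent washing with thorough rinsing reduces carryover. As a rough illustration, a residue of 1 endotoxin unit per milligram would deliver around 0.1 ng per site, far below the hundreds of nanograms to micrograms commonly used to inflame mouse skin. Closing that gap would take substantial contamination, which nothing in this preparation suggests.

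The doubling is best explained by an early local innate response to the implanted matrix, with mast cells and their precursors drawn to the gel margin as inflammation and remodelling begin.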